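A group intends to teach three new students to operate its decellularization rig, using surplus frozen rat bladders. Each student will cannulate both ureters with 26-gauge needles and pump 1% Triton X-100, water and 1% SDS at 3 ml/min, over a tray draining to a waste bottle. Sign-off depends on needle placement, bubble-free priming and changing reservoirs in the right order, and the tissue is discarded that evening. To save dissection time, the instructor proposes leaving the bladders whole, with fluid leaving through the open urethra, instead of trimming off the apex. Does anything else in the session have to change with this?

A rat bladder holds roughly half a millilitre to a millilitre, and the inflow is 3 ml/min, or 6 if that rate applies to each ureter. With no outlet it would fill within about twenty seconds, so I need to compare the urethra's capacity to drain with what the pump supplies.

Taking a urethral stump a centimetre long with a bore of half a millimetre, 6 ml/min of a watery solution needs about seven centimetres of water pressure. That is within what a bladder ordinarily experiences. The bore is my guess, and resistance depends steeply on it, but thawed tissue has no active sphincter tone and the passage widens as pressure rises. A 26-gauge needle, with a bore near a quarter of a millimetre, needs something like sixty centimetres of water at 3 ml/min. The needles therefore dominate the resistance whether the apex is present or not. The bladder may plump up, but the pump should hardly notice, and I see little added risk of a cannula being pushed out.

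A whole bladder does retain some liquid between reservoirs. At a millilitre or less, that volume turns over several times a minute, so carryover is brief. An intact dome could also trap air, but priming is judged in the lines and needles, upstream of it. Uneven detergent exposure or incomplete cell removal would matter if anyone needed the scaffold, and these are discarded the same evening.

The waste volume is set by the pump and stays at 180 to 360 ml per hour of running. It leaves by a different opening and lands on the same draining tray, at too low a pressure to make spraying a concern. The ureters enter near the bladder neck, well away from the apex, so students face the same needle placement, and the reservoir sequence is untouched. All three assessed skills are thus practised just as they would be on trimmed tissue.

Nothing else has to change. The instructor can leave the bladders whole and run the session as planned.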